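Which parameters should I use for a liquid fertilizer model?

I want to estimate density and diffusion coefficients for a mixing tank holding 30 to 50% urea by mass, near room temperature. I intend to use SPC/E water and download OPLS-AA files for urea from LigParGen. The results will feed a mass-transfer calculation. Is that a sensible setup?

Use GAFF-D3, the urea-optimized GAFF with RESP-D3 charges, or take OPLS-AA from the tabulated parameters. Despite its label, LigParGen's urea behaves as a separate force field. In SPC/E water, its density can be around a tenth too high at your top concentration, and diffusion can almost cease beyond saturation.

Tabulated OPLS-AA holds density to within about 5% but makes diffusion too fast. GAFF-D3 does better on diffusion. Validate your choice by running the experimental crystal for about 10 ns at ambient conditions, with each axis free to scale, and confirming that the packing survives. Then compare solution density and diffusion with measurements in your concentration range.

Why would two models with one name differ so much? Probably because LigParGen's much stronger partial charges make urea bind too tightly. Its carbon Lennard-Jones parameters differ too, and it has an extra angle term, so pasting in new charges won't recover the tabulated model.

Since mass transfer depends on diffusion, start with the complete GAFF-D3 set.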